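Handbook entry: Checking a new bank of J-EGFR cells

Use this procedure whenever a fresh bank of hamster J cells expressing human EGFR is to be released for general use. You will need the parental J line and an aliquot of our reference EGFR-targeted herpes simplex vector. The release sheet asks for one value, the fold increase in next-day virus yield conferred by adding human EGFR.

The requested value is the gain from adding the receptor, so parental cells are the correct baseline. Their low, cetuximab-blockable yield would need investigating only if you meant to call it nonspecific.

1. Seed both lines equally, so that cell number does not distort the comparison.
2. Apply the same vector dose and harvest together, because yield depends on dose and time.
3. Titrate the harvests on one indicator line, so that counts are comparable.
4. Divide engineered yield by parental yield, and enter that fold gain on the sheet.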